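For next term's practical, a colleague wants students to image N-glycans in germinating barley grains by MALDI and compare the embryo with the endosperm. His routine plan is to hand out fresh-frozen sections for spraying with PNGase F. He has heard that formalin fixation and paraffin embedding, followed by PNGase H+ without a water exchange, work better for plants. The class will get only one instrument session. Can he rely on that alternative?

These are unfixed plant sections destined for digestion on the slide, and they could leave the class with blank maps. Soybean nodules prepared that way show no identifiable glycans, against dozens after fixation and embedding.

The alternative works in nodules, where it also reveals more compositions than PNGase F with the water exchange. Leaving out the exchange probably helps by keeping the section acidic. But success with each preparation varies by lab, and a starchy grain may act quite unlike a nodule, so he should rehearse before term.

He should fix grains for 24 hours in 10% formalin, embed them and cut 7 µm sections. These are dewaxed, rehydrated, steamed for 30 minutes in citraconic buffer near pH 3 and dried directly. PNGase H+ digestion follows, for two humid hours at 37°C. Using one enzyme batch, he should compare glycan counts and positions with those from matched frozen sections and a water-exchanged paraffin slide.

If the rehearsal gives clear maps, he should hand out paraffin sections, choosing frozen ones only if they are just as informative.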